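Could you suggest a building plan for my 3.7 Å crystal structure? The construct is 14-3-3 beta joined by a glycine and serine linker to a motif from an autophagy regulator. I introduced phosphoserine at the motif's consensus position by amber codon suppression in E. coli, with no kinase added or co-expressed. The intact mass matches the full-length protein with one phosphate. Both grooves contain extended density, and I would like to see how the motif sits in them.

Start by placing your encoded phosphoserine in the phosphate pocket, with the chain running as it does in a known complex. Linker serines become a concern when a kinase such as PKA can modify them, creating a rival segment that may bind in reverse. Your phosphate was installed at one chosen position during translation, and the mass agrees, so that rival is absent. You need neither alternative assignments nor a redesigned linker. Extend the motif through the visible density, refine as usual, check an omit map, and leave disordered residues unbuilt.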